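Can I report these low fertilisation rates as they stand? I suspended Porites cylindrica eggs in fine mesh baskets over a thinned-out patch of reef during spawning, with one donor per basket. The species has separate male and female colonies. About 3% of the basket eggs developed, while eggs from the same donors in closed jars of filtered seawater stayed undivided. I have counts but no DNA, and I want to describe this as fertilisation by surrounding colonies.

Start by checking whether the egg donor could also have supplied sperm, because that decides whether counts are enough. If it is a hermaphrodite capable of selfing, its own sperm enters the basket with the bundles. A rate as low as yours could then be wholly self-fertilisation, even with blank jars, which can miss selfing that begins hours later. You would need offspring genotypes to claim an outside father.

Your donors were females, so that route is closed and your reading is right. The sperm came from other colonies, and the undivided jar eggs give no indication of stray sperm during handling or spontaneous development.

Go ahead and calculate developing eggs over total eggs for each basket. The jar correction is zero, leaving about 3% fertilisation by surrounding colonies. Give the uncertainty across donors, along with the exposure time and spawning night, and say that the rate applies to eggs held in baskets. DNA would be useful only if you also wanted to know which males contributed.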